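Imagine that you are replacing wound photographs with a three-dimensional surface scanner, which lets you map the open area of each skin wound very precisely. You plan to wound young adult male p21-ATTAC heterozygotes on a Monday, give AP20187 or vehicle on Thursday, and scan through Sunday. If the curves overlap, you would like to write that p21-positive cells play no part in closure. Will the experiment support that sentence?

It won't, however good the scanner is. Look at when you inject and which animals you inject. Thursday is day 3, and in young males of this line, dosing then has no significant effect through day 6. Yet give homozygotes one dose before the wound is made, and early closure is delayed. The p21 protein is at the wound edge within three hours, so by Thursday you have left those cells alone for three days.

Could you just move the injection to Monday? That helps with timing, but heterozygotes show no significant delay even then. Perhaps one copy makes too little caspase. Perhaps the genotypes respond similarly, and small groups happen to fall on opposite sides of the significance threshold. Different labs also get different results, so you need to see what your own mice do.

Here is how. Randomize the animals to vehicle or 2 mg/kg AP20187, given intraperitoneally three hours before wounding. Include homozygotes if you can get them. Scan immediately after surgery and on days one, two and three, expressing each open area as a fraction of its starting value. With both genotypes, test whether the drug-minus-vehicle difference itself differs between them. Two separate p-values won't tell you that.

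Next, find out whether you removed any cells, which no surface scan can show. Set up a second cohort, just as large, and stain its wounds for p21 protein twenty-four hours after dosing. Score the dermis apart from the epidermis. You should expect only partial loss, and keratinocytes may show no clear change.

Now choose your mice. If neither genotype loses cells, go through your group size, drug, dose, delivery and assay. If heterozygotes clearly lose dermal cells, about as well as any homozygotes you ran, keep them, remembering that overlapping curves could reflect a true null, too few mice or surviving cells. If they deplete poorly, try homozygotes on the identical regimen, and breed those if they deplete clearly better.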